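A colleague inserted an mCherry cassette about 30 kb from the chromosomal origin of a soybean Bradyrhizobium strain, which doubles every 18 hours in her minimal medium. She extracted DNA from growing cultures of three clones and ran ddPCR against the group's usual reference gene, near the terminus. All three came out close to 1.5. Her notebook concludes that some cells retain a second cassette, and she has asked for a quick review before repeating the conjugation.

Keep the clones, because this measurement does not establish a second cassette. One copy in steady growth gives a ratio of 2^[(C/τ)(x_reference − x_insert)], where C is replication time, τ is doubling time, and x runs from 0 at the origin to 1 at the terminus. A ratio of 1.5 requires only that replication last about 60% of a doubling. Fork speeds borrowed from E. coli cannot exclude that, since this strain's forks may be much slower.

She should retest the same extracts against a single-copy gene within about 10 kb of the cassette, outside the homology arms and absent from the vector. Copy number is λ_mCherry/λ_neighbor, with λ = −ln(negative droplets/total droplets).

Replication is so far only a likely explanation. To check it, she should measure neighbor/terminus in the clones and in replicate wild-type cultures at the same stage. Wild-type insertion-site/neighbor supplies the single-copy baseline.

If mCherry/neighbor matches that baseline and neighbor/terminus is similarly raised in both strains, one copy is supported. Sequencing across the locus can then confirm the structure.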